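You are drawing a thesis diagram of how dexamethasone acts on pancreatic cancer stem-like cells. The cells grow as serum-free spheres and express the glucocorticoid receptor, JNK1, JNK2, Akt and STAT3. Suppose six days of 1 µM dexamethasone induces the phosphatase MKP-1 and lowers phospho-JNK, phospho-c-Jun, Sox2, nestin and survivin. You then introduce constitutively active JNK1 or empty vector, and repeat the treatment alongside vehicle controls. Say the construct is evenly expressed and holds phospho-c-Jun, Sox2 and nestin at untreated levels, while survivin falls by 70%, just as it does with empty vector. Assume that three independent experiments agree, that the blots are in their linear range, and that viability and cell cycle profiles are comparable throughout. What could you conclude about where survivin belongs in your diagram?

The construct did its job on at least one pathway, since phospho-c-Jun, Sox2 and nestin all stayed up despite dexamethasone. Even expression means that I cannot attribute the survivin loss to a large population of cells that missed the construct. Survivin normally varies with the cell cycle and can fall in dying cultures, but those profiles are comparable. With linear blots and three concordant experiments, I accept that the 70% fall is real and that this rescue leaves it untouched.

What exactly have I restored, though? MKP-1 can inactivate both JNK1 and JNK2, and these cells express both. I have put back the activity of JNK1 alone. The two kinases share c-Jun as a substrate, so active JNK1 could return phospho-c-Jun to normal while JNK2 remained suppressed. Their functions overlap, but they are not interchangeable for every target.

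If survivin depended on something that JNK2 does and JNK1 does not, I would get precisely these blots. Sox2 and nestin would recover, and survivin would fall as far as ever. Drawing a branch that bypasses JNK would then put survivin outside the very pathway that controls it. I have no evidence that this is the case, but the experiment does not exclude it.

The same blots would also arise if the glucocorticoid receptor lowered survivin through Akt or STAT3, or if MKP-1 acted through another substrate, such as p38. The mere presence of Akt and STAT3 gives me no reason to choose either. Nor have I shown that MKP-1 is required, since I have only seen it rise. Placing the branch point would take further work, starting with a matching JNK2 rescue.

I can conclude with good confidence that restoring JNK1 signaling to c-Jun is insufficient to protect survivin, but I cannot call its loss independent of JNK. I will draw Sox2 and nestin downstream of JNK1 and connect dexamethasone to survivin with a dashed inhibitory line, noting in the legend that the route is unresolved and may include JNK2.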